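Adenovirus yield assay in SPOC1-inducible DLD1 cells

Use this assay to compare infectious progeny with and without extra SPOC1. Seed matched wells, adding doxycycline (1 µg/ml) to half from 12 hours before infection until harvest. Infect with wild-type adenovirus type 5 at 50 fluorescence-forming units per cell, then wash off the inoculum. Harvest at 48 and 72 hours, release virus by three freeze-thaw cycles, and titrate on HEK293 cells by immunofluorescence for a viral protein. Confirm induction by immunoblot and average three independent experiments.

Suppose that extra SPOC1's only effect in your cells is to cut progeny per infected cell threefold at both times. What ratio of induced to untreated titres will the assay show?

The titre reflects the number of infected cells multiplied by the progeny per cell and the fraction recovered, so I need to ask whether anything besides progeny per cell differs between the wells.

My first thought is that doxycycline or extra SPOC1 might slow growth, leaving fewer or sicker cells to make virus. Slowing by SPOC1 is excluded by the supposition, which leaves the drug itself. At 1 µg/ml it is a routine inducing dose, and it has only 12 hours to act before infection, after which adenovirus largely halts cell division in both groups. With a doubling time of roughly a day, even a 10% fall in growth rate would cost only about 3% of the cells. That is far too little to imitate or obscure a threefold effect, and a large loss of productivity per cell is also unlikely at this dose. Parental cells treated with doxycycline would confirm that.

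I also wonder whether repeated rounds of infection could compound the difference, or let the induced wells catch up. That would require a substantial pool of initially uninfected cells. At 50 fluorescence-forming units per cell, most susceptible cells should be infected at the outset, making this essentially a single-cycle yield. Leftover inoculum could compress the ratio if it rivalled the progeny, but it is washed off, and yields by 48 hours should greatly exceed what remains. Freeze-thaw recovery and titration then apply equally to both groups.

I therefore expect an induced to untreated titre ratio of about 0.33 at both 48 and 72 hours, a reduction of about 67%, or roughly half a log. Absolute titres may rise between the harvests, but the ratio should stay near one third.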